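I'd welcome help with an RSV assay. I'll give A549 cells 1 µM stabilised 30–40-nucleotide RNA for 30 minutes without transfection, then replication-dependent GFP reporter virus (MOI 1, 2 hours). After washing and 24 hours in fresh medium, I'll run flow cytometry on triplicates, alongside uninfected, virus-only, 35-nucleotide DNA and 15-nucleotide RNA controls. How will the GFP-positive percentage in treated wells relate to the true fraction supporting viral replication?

Your readout depends on GFP appearing when the virus replicates, so the question is whether the RNA could break that link. One possibility is that it binds GFP and dims it, making infected cells look negative. For that to matter, it would have to reach the cytosol, bind most of the GFP and suppress fluorescence enough to push bright cells below the gate. Without transfection, most internalised oligonucleotide stays in endosomes, and you wash away the free material before appreciable GFP is made. The chromophore is also buried inside a protein barrel, and an RNA not selected to bind GFP has no reason to quench it. I would dismiss this.

The other consideration is timing. Cells that start replicating late may still be too dim at 24 hours, so a treatment that only delayed infection could look somewhat more protective than it is. However, RSV reporter expression is normally well above background by then, and single-stranded oligonucleotides of this length are most likely to act at the cell surface, on attachment or entry. Cells that do become infected should therefore be about as bright as those in virus-only wells. You can see this in the data you are already collecting, as a smaller positive population at a similar intensity. A cell protected from entry is truly not supporting replication, so scoring it negative is correct.

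The GFP-positive percentage should closely track the true fraction supporting replication at 24 hours, with only a small undercount of very recently infected cells in treated and control wells alike. Set the gate on uninfected cells and analyse live singlets. If the 30–40-nucleotide RNA lowers the percentage relative to virus alone, read that as a real reduction in infection, with the DNA and 15-nucleotide controls indicating how it depends on chemistry and length.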